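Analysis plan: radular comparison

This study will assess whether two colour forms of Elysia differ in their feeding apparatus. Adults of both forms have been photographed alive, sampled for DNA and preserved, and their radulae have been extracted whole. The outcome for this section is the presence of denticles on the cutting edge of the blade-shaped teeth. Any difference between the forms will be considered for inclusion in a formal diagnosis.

All accessible, fully formed teeth in the ascending and descending limbs will be imaged by scanning electron microscopy. The active tooth alone is insufficient, because it may lack denticles that older teeth in the same animal carry. Each position will be scored as denticulate, smooth after stage tilting, or unscorable. We will report denticulate over scorable teeth by animal and limb. Radulae bearing both states will be reported and illustrated as mixed, without assuming wear, which remains untested. If such radulae occur, denticulation will not be used alone to diagnose either form.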